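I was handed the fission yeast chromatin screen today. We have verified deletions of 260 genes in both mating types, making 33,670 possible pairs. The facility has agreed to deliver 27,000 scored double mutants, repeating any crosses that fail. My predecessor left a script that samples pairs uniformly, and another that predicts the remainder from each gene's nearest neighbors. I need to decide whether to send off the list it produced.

What does the prediction script need from this list? It has to recognize similar genes, so any two genes need plenty of partners in common. Uniform sampling supplies about Nf², where N is the gene count and f is the measured fraction. The square hurts when half or more of the map is blank, and in that case I would consider spending the budget on complete profiles for a random panel.

But my f is 27,000/33,670, about 0.80. That is comfortably above the roughly 60% at which scattering is preferred. Two genes will have around 167 partners in common, whereas an equally costly panel would hold N(1 − √(1 − f)), around 145 genes. I have no shortage of overlap to fix, so the list can go as it is.

Labs differ in what they find about these designs, and I still want my own accuracy check. I'll set aside 700 random scores before computing any distances or features, then correlate them with their predictions. I'll inspect positive interactions separately, since they tend to be harder to predict.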